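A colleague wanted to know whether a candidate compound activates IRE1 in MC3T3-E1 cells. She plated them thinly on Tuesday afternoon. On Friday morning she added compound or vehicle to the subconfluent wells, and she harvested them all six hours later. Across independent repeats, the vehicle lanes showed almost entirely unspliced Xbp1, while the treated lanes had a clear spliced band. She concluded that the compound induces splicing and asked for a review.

The usual approach is to compare treated wells with vehicle, and its weakness is that freshly plated controls may not be at rest. Spreading MC3T3-E1 cells splice Xbp1 on their own, most strongly about six hours after seeding, and recover by 24 hours. That weakness does not affect her experiment. Her six hours were counted from dosing, and the cells had been in their wells since Tuesday. The comparison stands, with no change of schedule needed. She should calculate spliced/(spliced + unspliced) for each lane and report both groups' fractions with the fold induction.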